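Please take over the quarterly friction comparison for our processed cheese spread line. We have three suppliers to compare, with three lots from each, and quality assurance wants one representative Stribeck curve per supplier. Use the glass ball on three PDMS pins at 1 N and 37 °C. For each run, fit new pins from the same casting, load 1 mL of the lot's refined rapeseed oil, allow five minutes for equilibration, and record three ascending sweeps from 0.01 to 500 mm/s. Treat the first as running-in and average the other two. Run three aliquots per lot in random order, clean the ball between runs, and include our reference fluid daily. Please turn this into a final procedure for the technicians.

The sample is refined oil, which removes most of what would worry me about running the spread itself. There is no water to evaporate, no emulsion to break and no protein film to build up over successive sweeps. One millilitre is a large reserve for three small contacts, so I doubt they will starve, and oil displaced at 500 mm/s should largely drain back before the next slow start.

PDMS can take up oil, which could make friction depend on exposure time. Triglycerides are bulky and swell it only slightly, though, and fresh pins on a fixed schedule give every aliquot the same history. Five minutes should warm this volume in a holder already at 37 °C, and oxidation over one run should be negligible. Trace surface-active components may need time to adsorb, but the discarded sweep allows for that as well as for running-in.

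The slowest points may be noisy or partly reflect elastic deformation of the pins, yet that affects all suppliers alike. The single casting, random order and daily reference cover the likely sources of drift. These oils may well give overlapping curves, which would be a legitimate result, so I see nothing that justifies extra work.

I will issue the method as specified. Technicians will randomise the 27 aliquots and run the reference fluid each day. For every run, they will clean the ball, fit three new pins from the same casting, load 1 mL and equilibrate for five minutes at 37 °C. They will then record three ascending sweeps from 0.01 to 500 mm/s at 1 N, discard the first and average the other two at each speed. I will average the aliquots within each lot and the three lots within each supplier, giving quality assurance one curve of friction coefficient against logarithmic speed per supplier, with the spread between its lots.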